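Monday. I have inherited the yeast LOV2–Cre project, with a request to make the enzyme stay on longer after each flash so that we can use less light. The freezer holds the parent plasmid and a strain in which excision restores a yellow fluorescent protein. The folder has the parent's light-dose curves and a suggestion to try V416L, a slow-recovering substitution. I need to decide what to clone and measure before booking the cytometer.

My first impulse is to make V416L and look for more yellow cells under sparse flashes. But a broken cage would give me that too. Mutations that retime LOV2 often spoil the switch, perhaps by loosening the dark fold, and excised cells pile up throughout preculture. I should expect a higher background.

So I will clone several slow candidates. Each gets lit and unlit cultures next to the parent, all of the same age, in biological triplicate. Anything that converts appreciably in darkness, or ignores light, goes no further. I only know of support from one fusion, and labs differ on this, so those cultures are also my check on the assumption.

I need a ceiling from long illumination, because plasmid loss may leave a tenth to a third of cells unconverted. Everything stays at 30°C, since warmth alone can boost recombination. My table will have one column for the dark fraction and another for (light − dark)/(ceiling − dark).

Next come pulses, every 10 or 60 seconds, with the lamp on for 10–50% of the time. A truly slower variant should lead the parent across long gaps and lose its lead as they shrink. A difference at every setting would point to enzyme strength.

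For numbers, I will integrate dp/dt = kon(1 − p) − koff·p, where p is the active fraction and kon scales with intensity, near one per second in bright light. Taking the DNA sites as saturated, R is R0 times the binomial chance of having at least x active subunits among four. I will fit 1 − exp(−∫R dt) to induction, with koff and R0 free for each variant. There is no dark term, so leaky clones cannot go in.

Finally, I will try each x, make sure the parent shuts off in tens of seconds, and report ratios to the parent, which depend less on x. I will not promise the isolated domain's slowdown, because the fusion may show much less.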